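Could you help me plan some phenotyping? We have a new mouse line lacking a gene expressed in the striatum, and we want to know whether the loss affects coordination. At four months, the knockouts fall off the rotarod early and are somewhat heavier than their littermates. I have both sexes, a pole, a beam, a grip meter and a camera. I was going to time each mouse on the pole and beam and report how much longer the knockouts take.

Allow for your knockouts taking less time. Among Huntington's models, BACHD mice can finish both tasks ahead of controls from 2 to 12 months, and young N171-82Q mice can descend early too, despite rotarod deficits. Heterozygous zQ175 mice tend to descend slowly at 6 months. Sliding, poor braking or urgency to leave a height might shorten a run, although these explanations are untested. A stopwatch alone could therefore rank your worst mice as your best.

Here is what I would do.

1. Pilot each task at four months. The patterns above come from one laboratory, findings elsewhere are mixed, and your line may follow none of them. Plan two-sided tests.
2. Set each mouse head-up on a rough rod, 15 mm wide and 80 cm long. Train one day and test the next, with five trials at least 30 minutes apart.
3. From video, score starting latency, turning time and total time separately. Count slides, falls and foot slips on the beam. These counts matter most, because they tell you what a short time means.
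4. If you average the four shortest trials, remember that this may favor slides. Analyze controlled descents separately as well, and report the exclusions for each genotype.
5. Since your knockouts are heavier, repeat the comparison using only those within two standard deviations of the mean wild-type weight.
6. Set the times beside rotarod performance, beam slips, climbing frequency and grip strength divided by body weight. Raw grip can flatter a heavy mouse.
7. Estimate the gap and its spread within each sex before choosing group sizes, since pooling can inflate variance.

If the knockouts finish early but slip and slide more, report a loss of control that agrees with your rotarod finding. If they finish late, use the video to see whether the delay lies in starting, turning or traveling.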